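When conditions are so favourable that a weak sample performs as well as a strong one, a test cannot rank them. Proteins in membrane patches called lipid rafts show this. In cold detergent, even loosely associated protein stays insoluble. At an intermediate temperature, around 20°C, weakened association can give way while normal association holds.

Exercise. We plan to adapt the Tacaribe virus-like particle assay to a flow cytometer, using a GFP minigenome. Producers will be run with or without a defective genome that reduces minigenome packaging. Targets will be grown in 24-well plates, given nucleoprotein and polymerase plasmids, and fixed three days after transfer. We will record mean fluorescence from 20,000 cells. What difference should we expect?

Solution. The targets offer very favourable conditions, under which a reduced input may still give nearly full output. Helper proteins act as the cold does, letting the weaker sample pass, although the mechanisms differ. With a luciferase readout, they largely hide Tacaribe interference, probably by easing competition for replication machinery. We should therefore suspect a misleadingly small difference by cytometry too.

To settle it, put each supernatant on untransfected targets as well, and look for inhibition that appears only there. Those cells should be the primary readout if their control fluorescence clearly exceeds background from polymerase-free producers and falls as supernatant is diluted. GFP may prove too faint. In that case, switch to nanoluciferase, or titrate in helpers and repeat the dilution check before accepting a finding of no interference.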